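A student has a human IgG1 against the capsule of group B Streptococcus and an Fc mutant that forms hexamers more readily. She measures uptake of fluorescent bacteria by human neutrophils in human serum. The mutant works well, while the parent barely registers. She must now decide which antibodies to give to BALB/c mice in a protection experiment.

**Can she treat the parent as inactive?**
No. It may drive uptake with mouse complement and protect mice, so human serum can exaggerate the mutant's advantage.

**What should she add to her screen?**
She should titrate both antibodies in 2.5% BALB/c serum, which suffices with human neutrophils, alongside the same serum heated at 56°C for 30 minutes. Those curves should guide her choice.

**How certain is the prediction?**
The evidence is thin and pneumococcal, so she should test the parent in mice at the mutant's dose and threefold higher.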